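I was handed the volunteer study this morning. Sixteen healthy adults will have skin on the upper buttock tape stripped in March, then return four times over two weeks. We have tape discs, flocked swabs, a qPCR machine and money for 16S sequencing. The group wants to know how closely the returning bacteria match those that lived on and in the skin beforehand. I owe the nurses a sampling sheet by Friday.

The usual design would be to swab, strip, and swab the fresh wound as the deep baseline. But bacteria live mainly in the outer layers, and at this site their DNA is undetectable by about 15 strips. That baseline would probably fail or consist of contaminants, making every later sample look falsely distant. A surface baseline alone could also understate recovery, since the community tends to look like the surface on day 1 and like the deeper layers by day 14.

So I need a reference shallower than the injury: about 10 strips for the deep baseline and 15 for the wound.

First, I will check those counts with our tape and pressure, because the evidence is thin and other labs' findings are mixed. I will measure 16S load by qPCR after 0, 5, 10 and 15 strips and adopt the deepest level that reliably beats the blanks.

On day 0, I will mark three patches of about 2 cm² on one upper buttock, to receive 0, 5 and 10 strips, subject to the pilot. Each gets swabbed once, immediately, with about 50 firm strokes of a moistened swab. Keeping them separate guards against one swab removing or mixing the bacteria meant for the next.

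On the opposite buttock, I will strip four patches 15 times each without swabbing first. One will be sampled on day 1, another on day 3, another on day 7 and the last on day 14. Intact patches sampled at those visits will show natural drift.

Even good baselines will hold little DNA, so I will process air-exposed swabs alongside them and confirm that each baseline exceeds these. If we pre-amplify, I must check for distorted composition.

Finally, I will calculate weighted UniFrac distances from every follow-up to that volunteer's own surface and deep baselines, since people differ more than depths do. I will report both curves, noting that a return to the surface composition may take more than two weeks.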